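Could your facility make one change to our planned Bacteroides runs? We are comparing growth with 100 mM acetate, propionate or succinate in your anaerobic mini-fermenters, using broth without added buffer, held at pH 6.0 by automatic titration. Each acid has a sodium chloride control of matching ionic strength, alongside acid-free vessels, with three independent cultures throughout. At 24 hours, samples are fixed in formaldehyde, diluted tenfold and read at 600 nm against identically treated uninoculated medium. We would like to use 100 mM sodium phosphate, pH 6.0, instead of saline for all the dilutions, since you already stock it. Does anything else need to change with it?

The phosphate first meets the cells after 24 hours of growth and after formaldehyde fixation, so it cannot feed them, buffer the fermenters or alter their exposure to the acids. The titration and sodium chloride controls are untouched. Any effect would have to arise in the diluted sample, through a change in how much light it scatters.

I first consider whether cells could swell, burst or clump. At pH 6.0, 100 mM sodium phosphate is somewhat lower in osmolarity than physiological saline but similar in ionic strength. That is a mild change for fixed bacteria, and it gives me no reason to expect lysis or aggregation. The cultures are already at pH 6.0, so dilution brings no substantial pH shift either. Any small change in scattering should be shared across treatments, particularly as the diluent makes up nine tenths of every sample and shrinks the differences in their salt content.

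Next I consider whether something dissolved could become a particle and be read as growth. Phosphate can precipitate calcium, magnesium or iron, but the modest amounts in ordinary broth are diluted tenfold, and at pH 6.0 most of the phosphate is in the dihydrogen form, which is unfavorable to calcium and magnesium precipitation. Trace iron should contribute negligible turbidity, and identically treated uninoculated medium accounts for background from the broth. Acetate, propionate and succinate fall to about 10 mM and remain soluble as their sodium salts. Base added during titration will differ among vessels and will not be fully mirrored in the blanks, but it leaves soluble salts that do not absorb at 600 nm, just as it would with saline.

Finally, phosphate has no amine group to react with formaldehyde and is a routine companion to that fixative. It has no meaningful absorbance at the reading wavelength, and the dilution factor stays the same, so the readings should remain in the same working range.

Yes, we can use the stocked phosphate for all the dilutions, blanks included as planned, and nothing else needs to change.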